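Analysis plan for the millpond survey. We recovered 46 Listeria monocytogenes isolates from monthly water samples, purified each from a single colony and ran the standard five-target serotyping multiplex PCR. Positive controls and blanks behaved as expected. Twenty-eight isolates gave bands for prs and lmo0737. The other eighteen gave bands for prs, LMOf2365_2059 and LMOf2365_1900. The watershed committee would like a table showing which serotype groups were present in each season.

We will assign groups directly from the standard band key.

The key needs independent confirmation when an isolate shows prs and LMOf2365_2059 alone. That pattern is normally read as 1/2b, 3b or 7, but it also comes from a 4b clone lacking LMOf2365_1900 and from 1/2a strains that have lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, so such isolates need sequence-based assignment or full O and H serology. An isolate carrying lmo0737 together with LMOf2365_2059 would also deserve a closer look.

None of our 46 isolates shows either pattern. Every isolate with LMOf2365_2059 also has LMOf2365_1900, and every isolate with lmo0737 lacks both. We therefore have no 1/2b category in which those strains could be hiding, and we plan no additional typing.

The twenty-eight isolates will be reported as group IIa (1/2a or 3a), and the eighteen as group IVb (4b, 4d or 4e). We will tabulate counts and proportions by season, retain the band profiles in the data file and name multiplex PCR as the method.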